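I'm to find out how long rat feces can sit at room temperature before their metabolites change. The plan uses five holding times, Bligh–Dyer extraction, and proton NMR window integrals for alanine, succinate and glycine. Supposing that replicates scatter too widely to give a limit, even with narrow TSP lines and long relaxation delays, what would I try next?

I'm treating whatever lies under each signal as constant. When other material shares a detection range, its changes get attributed to the target. Tissue-matrix gels do this: their own glow fades during crosslinking, possibly through oxidation, and masks the rising crosslink fluorescence. My integrals could likewise carry a surplus that differs from tube to tube, burying real storage changes. More replicates wouldn't remove that bias.

Bligh–Dyer fecal extracts can keep just such a broad background at 1–5 ppm, with perfectly sharp lines on top. I'll magnify that region and look for diverging baselines. Then I'll repeat every holding time using ultrafiltered fecal water, rinsing the 3 kDa filters ten times and spinning at 14,000 × g for 30 minutes at 4 °C.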